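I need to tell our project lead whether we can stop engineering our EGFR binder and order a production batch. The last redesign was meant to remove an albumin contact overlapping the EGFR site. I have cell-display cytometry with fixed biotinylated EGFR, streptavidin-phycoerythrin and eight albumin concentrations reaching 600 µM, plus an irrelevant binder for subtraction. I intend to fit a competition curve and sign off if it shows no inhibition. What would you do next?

Hold the order for one more titration. Your fit assumes that albumin can only lower fluorescence, yet it may also enhance the signal wherever EGFR is bound, disguising leftover competition. An irrelevant binder cannot register that.

Measure all eight concentrations again, adding a structurally unrelated EGFR binder known not to bind albumin. After correcting for background and display, express both curves as fold change from zero albumin. Proceed if yours tracks the added binder, and investigate if it falls short, even without dipping. This comparison rests on slender evidence, so confirm it with a further EGFR binder.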